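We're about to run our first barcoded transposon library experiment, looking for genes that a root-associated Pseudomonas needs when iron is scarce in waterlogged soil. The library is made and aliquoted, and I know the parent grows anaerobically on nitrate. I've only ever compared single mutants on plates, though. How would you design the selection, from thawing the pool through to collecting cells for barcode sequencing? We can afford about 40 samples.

I'd compare low-iron and iron-replete anaerobic nitrate cultures, with a smaller soil experiment alongside.

- Pilot with the parent, finding a chelator dose that slows growth 30 to 50% and is reversed by iron.
- Recover a whole aliquot to mid-log, wash twice and freeze four time-zero pellets.
- Inoculate at OD 0.01, with several hundred cells per mutant, and harvest after five or six doublings, matching generations across treatments.
- Run both iron levels anaerobically and aerobically in quadruplicate (16 samples).
- Run flooded soil or roots with and without iron, six replicates each (12), checking recovery by plating for bottlenecks.
- Freeze about a billion cells per pellet where possible, reserving eight samples for repeats.

Shared siderophores will mask biosynthesis mutants, so test those individually.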